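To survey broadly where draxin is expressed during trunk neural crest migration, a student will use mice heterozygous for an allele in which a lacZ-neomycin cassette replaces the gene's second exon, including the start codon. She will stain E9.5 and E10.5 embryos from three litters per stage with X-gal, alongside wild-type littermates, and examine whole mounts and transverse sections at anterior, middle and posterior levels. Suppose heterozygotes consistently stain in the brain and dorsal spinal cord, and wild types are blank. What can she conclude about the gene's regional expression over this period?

The wild-type littermates share the stage, fixation and staining of the heterozygotes, so their blankness excludes endogenous galactosidase as the source of the signal. They cannot reveal errors in the reporter itself, because they lack it, and those need separate consideration.

The targeted allele differs from the normal one by the loss of an exon and the addition of a neomycin cassette, either of which could alter regulation. Nevertheless, lacZ sits at the native locus under its promoter and surrounding enhancers. Changing a broad regional conclusion would require creating or erasing an entire expression domain, whereas a change in intensity is more likely. The remaining intact copy should also keep the anatomy essentially normal.

Beta-galactosidase can outlast the transcript, so stained cells may have expressed draxin earlier or inherited the enzyme. This matters for precise shutoff times or for claims about faintly labelled crest cells leaving the tube. It is unlikely to account for consistent staining at both stages in young, rapidly growing neural tissue, where division dilutes the enzyme and expression must have been recent.

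She can reasonably conclude that draxin, as reported by the knock-in, is expressed in the brain and dorsal spinal cord at E9.5 to E10.5, placing it near the origin of trunk crest cells during their migration. The sections will define its extent along the axis. The stain does not show where the secreted protein travels or what it does, but it is adequate for this regional survey.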